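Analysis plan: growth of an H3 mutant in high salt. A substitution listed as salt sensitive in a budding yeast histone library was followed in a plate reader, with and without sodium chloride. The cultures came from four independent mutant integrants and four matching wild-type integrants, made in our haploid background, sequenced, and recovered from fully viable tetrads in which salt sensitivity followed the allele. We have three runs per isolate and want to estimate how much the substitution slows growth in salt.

We will compare mutant and wild type directly and attribute the difference to the substitution. That would be premature for cultures taken straight from the library, whose stocks can carry secondary mutations or become diploid while still mating. Our isolates were made independently in a haploid, gave healthy tetrads, and showed linkage between allele and phenotype. No further strain construction is needed.

1. Subtract the medium blank and fit the natural logarithm of optical density against time during exponential growth. The slope is the growth rate.
2. For each isolate and run, divide the rate in salt by the rate in plain medium.
3. Average the three ratios to obtain one value per isolate. The isolate is the unit of replication, so each genotype contributes four values.
4. Compare genotypes with Welch's t test, and report the difference in mean ratio with its 95% confidence interval.

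We will also plot every isolate and report the untreated rates, so that readers can distinguish salt sensitivity from generally slow growth.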